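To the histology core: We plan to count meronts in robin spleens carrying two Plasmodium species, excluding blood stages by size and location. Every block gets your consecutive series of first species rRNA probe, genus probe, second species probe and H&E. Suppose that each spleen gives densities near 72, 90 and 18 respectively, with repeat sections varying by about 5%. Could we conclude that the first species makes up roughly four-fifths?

Infected blood cells are the usual worry in spleen counts, but your scoring already excludes them.

Shares built from separate probes can also mislead when one target is detected less completely. In mixed Plasmodium infections, even well-controlled species probes can leave meronts unlabelled, exaggerating the better-detected species. That requires a pool of missed meronts, which would show as a gap between the species sum and the genus count.

Your supposed figures leave no gap: 72 plus 18 equals the 90 on the intervening section, and the agreement holds in each spleen. So yes, use the ordinary calculation. Divide 72 by the species sum and report about 80%, with its sampling variation.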